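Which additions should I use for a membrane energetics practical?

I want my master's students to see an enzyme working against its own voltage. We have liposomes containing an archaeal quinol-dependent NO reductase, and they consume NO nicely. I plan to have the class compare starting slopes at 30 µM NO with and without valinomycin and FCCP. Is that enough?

You could hide the very effect you want to show. Valinomycin can directly inhibit a quinol-dependent reductase, offsetting stimulation even with FCCP present. Whether yours is susceptible needs checking, so compare each ionophore, and both together, with solvent using detergent-solubilised protein. Give students fresh liposomes and just one protonophore that passes, perhaps 10 µM CCCP. Have them record separate complete traces and divide uncoupled by coupled slope at a shared low concentration, such as 8 µM NO. Starting slopes can mislead because excess NO may inhibit uncoupled vesicles more strongly.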